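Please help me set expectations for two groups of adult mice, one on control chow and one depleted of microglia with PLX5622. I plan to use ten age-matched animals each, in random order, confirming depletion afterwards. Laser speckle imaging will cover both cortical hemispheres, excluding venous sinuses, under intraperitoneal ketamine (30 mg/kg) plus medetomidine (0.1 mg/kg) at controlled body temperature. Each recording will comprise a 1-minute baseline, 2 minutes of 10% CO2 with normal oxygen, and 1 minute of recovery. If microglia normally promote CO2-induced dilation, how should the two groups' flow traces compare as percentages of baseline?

Breathing 10% CO2 strongly dilates cerebral vessels, and laser speckle follows the resulting relative flow change well. The main thing to weigh is the sedation, because medetomidine constricts cerebral vessels and can blunt CO2 reactivity. It would hide a group difference only if it left controls with almost no response. At this modest dose, with such a strong stimulus, a clear response should remain, and both groups receive the same drugs. Keep the interval between injection and recording consistent.

Both traces should sit at 100% during baseline, start climbing within tens of seconds of CO2 onset, and approach a peak during the second minute. As a rough estimate, controls might reach 115–150% of baseline. Flow should then decline, although it may not return fully within one minute. Average the hemispheres for each mouse, and compare peak rise or area under the curve.

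If microglia promote the dilation, the depleted mice should show a smaller but still present rise, with their trace lying below the controls most clearly late in the CO2 period.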